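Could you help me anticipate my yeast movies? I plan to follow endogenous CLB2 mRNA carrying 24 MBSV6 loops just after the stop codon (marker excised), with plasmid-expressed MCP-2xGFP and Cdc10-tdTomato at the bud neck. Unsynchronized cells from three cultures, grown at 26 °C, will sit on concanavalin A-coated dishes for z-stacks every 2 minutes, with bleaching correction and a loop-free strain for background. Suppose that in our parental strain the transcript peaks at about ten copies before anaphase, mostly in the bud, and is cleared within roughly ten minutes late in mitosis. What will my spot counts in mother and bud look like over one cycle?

Your movies will count a tagged, coat-bound transcript, whereas the ten copies describe the native one, and the loop-free strain cannot reveal differences between them. One concern is that bound loops outlast the message, leaving false spots after mitosis. That troubled older MS2 arrays, but MBSV6 has weaker coat binding and wider spacing to allow normal decay, so any lag should be small against a ten-minute clearance.

Conversely, the longer 3′ UTR could invite nonsense-mediated decay and lower the counts. This affects some tagged messages, but it would have to compete with CLB2's already rapid turnover, so a modest loss is likelier than a changed pattern. Comparing coding-region smFISH in both strains would measure it. Detection errors also need not cancel between compartments, because spots crowd in the bud, although ten copies should only occasionally overlap.

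I would expect your counts to follow the parental pattern. There should be almost none in unbudded cells, then a rise as the bud grows, peaking near ten or slightly below before anaphase. Roughly six to eight will be in the bud and two to four in the mother, sometimes including a nuclear transcription site. Both counts should fall to near zero over about five frames late in mitosis, before the cells separate.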